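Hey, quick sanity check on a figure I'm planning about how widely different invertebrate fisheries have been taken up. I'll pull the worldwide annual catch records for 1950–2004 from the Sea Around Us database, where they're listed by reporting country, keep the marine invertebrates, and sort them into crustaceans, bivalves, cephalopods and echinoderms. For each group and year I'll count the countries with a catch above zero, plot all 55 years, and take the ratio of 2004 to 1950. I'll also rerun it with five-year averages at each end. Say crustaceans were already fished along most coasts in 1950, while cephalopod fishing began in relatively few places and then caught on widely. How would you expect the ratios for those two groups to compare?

The ratio measures proportional spread, so it depends heavily on the starting count. If most coastal countries already landed crustaceans in 1950, there were few left to join, however much the tonnage grew. Cephalopods start with a small denominator and plenty of room to expand. With made-up numbers, going from 80 to 120 countries gives 1.5, while going from 20 to 80 gives 4, even though crustaceans remain the more widely fished group.

I did wonder about the number of reporting countries changing over those decades. But additional reporters feed into both groups, and a general rise in coverage would lift both ratios, so it is unlikely to reverse a contrast as strong as the one you describe. Your five-year averages will also steady the small cephalopod baseline, where a few countries make a noticeable difference.

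I'd expect cephalopods to have the clearly larger ratio, with a curve that climbs from a low start, while crustaceans start high and give a ratio closer to one.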